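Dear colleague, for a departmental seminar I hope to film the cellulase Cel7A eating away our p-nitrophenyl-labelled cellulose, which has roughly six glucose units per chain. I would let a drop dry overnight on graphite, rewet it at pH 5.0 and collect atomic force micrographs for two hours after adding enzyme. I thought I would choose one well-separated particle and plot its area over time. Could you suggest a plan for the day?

Make two changes, the larger being to replace graphite with freshly cleaved mica. Your material, dried and rewetted on graphite, produces round features whose edges the tip cannot follow well, so an area curve would be unreliable. Their height of around 4 nm is no reassurance, although single sheets share it. Nobody needs to resolve the still uncertain cause before you film, because mica gives measurable sheets and usable time-lapse images.

The day before, put 60 µL of a roughly 4 mg/mL suspension on about 1 cm² of mica and leave it for 16 hours at room temperature. Rinse with deionised water, clear droplets gently with carbon dioxide, and add a nail polish rim. Once that sets, add 220 µL of 50 mM sodium acetate, pH 5.0. Tap with a soft probe, about 0.25 N/m, and confirm that outlines repeat before adding enzyme.

The second change is to film overlapping aggregates, because Cel7A barely degrades isolated sheets. The tip occasionally shifts sheets within aggregates, so exclude those that have merely moved. Present the film as digestion of mica-bound, dried and rehydrated cellulose.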